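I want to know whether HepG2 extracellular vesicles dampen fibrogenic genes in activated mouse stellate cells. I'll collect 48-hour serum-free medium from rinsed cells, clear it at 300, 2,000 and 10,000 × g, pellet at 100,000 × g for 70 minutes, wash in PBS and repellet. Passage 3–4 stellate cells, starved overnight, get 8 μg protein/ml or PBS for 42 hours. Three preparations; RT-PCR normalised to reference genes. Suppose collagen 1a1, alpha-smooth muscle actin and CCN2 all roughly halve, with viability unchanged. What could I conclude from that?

The first thing to establish is what 8 µg/ml delivers. At very roughly 10^9 to 10^10 particles per microgram, a millilitre over 100,000 cells supplies around 10^5 to 10^6 particles per cell. That is a generous dose, unlikely to run out, but negligible as nutrition beside the hundreds of micrograms per millilitre of amino acids in the medium. Forty-two hours also allows transcripts with half-lives of hours to about a day to fall by half.

Soluble HepG2 products could be carried over, but each spin leaves perhaps one percent of the liquid, so two spins remove roughly all but one part in ten thousand. Even after concentration of the pellet and dilution onto cells, free factors should be far below their levels in conditioned medium. They would need exceptional potency to explain the result.

Material that sediments is the more reasonable concern, since protein aggregates can survive washing and count towards the dose. However, rinsing and serum-free collection remove the largest source, the 10,000 × g spin removes large aggregates, and most HepG2 lipoproteins float or sediment poorly. Some non-vesicle protein will remain, but it would have to lower three fibrogenic transcripts relative to reference genes without harming the cells. Unchanged viability argues against simple toxicity, and nothing here points to a specifically inhibitory contaminant. This possibility limits the precision of the attribution without making it the likelier explanation.

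The supported conclusion is that the HepG2 small-vesicle preparation dampens fibrogenic gene expression about twofold in activated mouse stellate cells at this dose and time, with vesicles the likeliest active component. Showing that activity follows vesicle markers through a density gradient or size-exclusion column would make that attribution firm. The result does not yet identify the cargo, show that the effect is unique to HepG2 vesicles, or establish reduced collagen deposition or a return to quiescence.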